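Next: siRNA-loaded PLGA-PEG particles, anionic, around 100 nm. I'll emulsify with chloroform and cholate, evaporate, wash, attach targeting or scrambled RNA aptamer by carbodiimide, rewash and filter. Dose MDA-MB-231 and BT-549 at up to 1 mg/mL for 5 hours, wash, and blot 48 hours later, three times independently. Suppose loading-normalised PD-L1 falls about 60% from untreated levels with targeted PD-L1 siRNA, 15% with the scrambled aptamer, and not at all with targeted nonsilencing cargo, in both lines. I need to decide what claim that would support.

Let's ask what else could lower PD-L1. At 1 mg/mL, we might suspect the polymer, leftover cholate or coupling reagent, or aptamer binding itself. But targeted nonsilencing particles share all of those and produce no fall, so they can't plausibly account for 60%.

Then we compare the two aptamers. Could the targeted batch simply contain more siRNA after washing and filtering? Turning 15% knockdown into 60% would probably take a severalfold dose difference. With the same starting particles and coupling chemistry, that is unlikely, and dosing by final siRNA content covers it. The remaining 15% fits modest nonspecific uptake, although it is also within ordinary blot variation.

We can therefore claim that the targeting aptamer enhances functional delivery of PD-L1 siRNA, giving about 60% protein knockdown in both cultured lines, against 15% with the scrambled aptamer, 48 hours after a five-hour exposure. The effect depends on both the aptamer sequence and the siRNA sequence. To extend that to receptor dependence or tumour-cell selectivity, we would need receptor competition, depletion or receptor-negative cells, and any immune benefit would need its own assay.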